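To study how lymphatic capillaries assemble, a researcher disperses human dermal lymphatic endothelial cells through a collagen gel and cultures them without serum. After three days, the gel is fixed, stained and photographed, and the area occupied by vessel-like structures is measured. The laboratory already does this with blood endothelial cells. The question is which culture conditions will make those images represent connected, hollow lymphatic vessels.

Most people would borrow the blood endothelial recipe: Medium 199 with insulin-containing Reduced Serum Supplement II, 50 ng/mL FGF-2, and IL-3, SCF and SDF-1α at 40 ng/mL each. Lymphatic cells given this mostly form cords, which then seem to disassemble.

A final image records what was built minus what was lost. If contraction and regression undo structures as they form, those processes must be restrained from the beginning. That explanation is unproven, but it points to three additions. Raise cyclic AMP, which opposes contractility, with 10 µM forskolin and 100 µM IBMX. Block p38 stress signaling with 10 µM SB239063. Preserve tubulin acetylation by inhibiting HDAC6 with 10 µM tubacin.

Accordingly, set 2 million cells/mL in 2.5 mg/mL collagen for 30 minutes, then immediately supply factors and drugs together. Renew both at 48 hours and fix at 72. Hollow, branched networks develop without VEGF-C or phorbol ester.

Support is largely visual and comes from one laboratory, so film a factors-only control from seeding and verify lumens in CD31-stained confocal sections.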